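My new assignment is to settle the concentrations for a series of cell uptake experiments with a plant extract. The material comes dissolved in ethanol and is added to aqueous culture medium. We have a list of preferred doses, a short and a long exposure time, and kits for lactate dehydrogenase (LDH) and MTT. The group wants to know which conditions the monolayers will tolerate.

What matters most is testing the doses we will actually use. Clearing only the strongest assumes that exposure rises with the amount added. Harmful hydrophobic components may instead fall out of solution, leaving the top dose looking harmless while one four to eight times lower damages membranes.

1. I will lay out a twofold series covering every intended dose and reaching about eightfold below the lowest, all run together. If space is tight, doses we will never use go first.

2. I will dilute in ethanol and transfer equal volumes into medium, adding vehicle and full-lysis controls.

3. Without cells, I will read absorbance before and after a brief, slow spin, at 370 nm for flavonoids. Percentage loss is 100 × (before − after) / before, and a rise with dose signals precipitation. Clarifying the mixtures would not restore the missing exposure.

4. I will measure LDH at both times, because longer contact can push damage down to lower concentrations.

5. I will wash those monolayers and run MTT. A strong signal cannot excuse leakage, as metabolism may decline later than membrane integrity.

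6. I will plot 100 × (treated − vehicle) / (lysis − vehicle) against dose. Using a conventional 10% limit, I will work upward and keep only tested doses below the first failure, distrusting any later recovery. If the bottom dose fails, I will extend the series downward.

7. I will add extract to cell lysate to see whether it suppresses the LDH assay, although passing clears no untested dose. Later, I will confirm tolerance in medium from the uptake wells themselves.

The evidence for this bell-shaped response is narrow, precipitation is not its proven cause, and enzyme inhibition could contribute. Our extract may give an ordinary rising curve, so our limits must come from our own plate.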